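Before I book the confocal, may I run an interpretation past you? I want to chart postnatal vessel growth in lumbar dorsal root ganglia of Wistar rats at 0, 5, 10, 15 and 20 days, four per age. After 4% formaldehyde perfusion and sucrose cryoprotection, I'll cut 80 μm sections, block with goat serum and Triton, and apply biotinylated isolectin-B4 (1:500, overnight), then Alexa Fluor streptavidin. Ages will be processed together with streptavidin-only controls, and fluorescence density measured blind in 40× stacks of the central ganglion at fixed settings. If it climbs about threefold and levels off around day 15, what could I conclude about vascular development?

The measurement is total isolectin-B4 binding, so its meaning depends on what carries the lectin's target, terminal α-galactose. Rat endothelium does, but in dorsal root ganglia this lectin is also the standard marker of small non-peptidergic sensory neurons. It strongly labels their cell bodies and axons, and can label macrophages too.

To mislead, that signal would have to be substantial and change with age, and both conditions hold. These neurons make up roughly a third to a half of the mature population and occupy far more volume than the capillaries. Their lectin binding and size increase over the first two postnatal weeks, so neuronal maturation alone could plausibly give a threefold rise that levels off near day 15. Applying the lectin to Triton-permeabilised sections gives it full access to them, and sampling the central ganglion does not exclude them.

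The remaining steps matter less. Streptavidin can bind endogenous biotin, and formaldehyde adds autofluorescence, but the streptavidin-only controls reveal both. They cannot reveal neuronal labelling, which is real lectin binding. Goat serum glycoproteins may compete for some lectin, though similarly at every age. Perfusion and sucrose can alter vessel calibre and tissue volume, and penetration through 80 μm may decline as the tissue matures, but these are unlikely to rival the neuronal contribution.

The curve would therefore show increasing lectin binding, most likely dominated by maturing nociceptors, and would establish neither the size nor the timing of vascular growth. The stacks will probably contain many bright, round cell bodies among the vessels. Before booking the full series, stain trial sections from days 0 and 15 with an endothelial antibody such as RECA-1 or a rat-validated anti-CD31, alongside the lectin and a neuronal marker. Then measure endothelial length and branching per tissue volume, together with ganglion size, since expanding tissue can mask vessel growth.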